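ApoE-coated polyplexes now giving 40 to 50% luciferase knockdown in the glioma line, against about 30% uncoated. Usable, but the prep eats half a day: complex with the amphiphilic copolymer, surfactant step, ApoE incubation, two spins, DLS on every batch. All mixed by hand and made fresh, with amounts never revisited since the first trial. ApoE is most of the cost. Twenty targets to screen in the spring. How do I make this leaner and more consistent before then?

I'd titrate the ApoE first, since it drives the cost and any excess may compete for receptors. On one luciferase plate, try the current amount, a half, a quarter, a tenth and none, each with and without surfactant. You may well be able to drop that step: a hydrophobic copolymer can bind ApoE directly, and polysorbate 80, if that's what you use, can suppress polyplex uptake even while more ApoE binds. So choose by knockdown rather than binding or DLS. Include matched non-targeting controls and a viability readout. Then test the best condition with two, one and no spins. With less free ApoE you may not need them, and pelleting adds losses and aggregation. Confirm the simplest version on three separate days, because your advantage over uncoated is modest.

For consistency, fix the concentrations, addition order and timings, and mix equal volumes with an electronic multichannel. Buy one ApoE lot and freeze single-use aliquots. Duplexes of similar length and chemistry formulate much alike, so make all twenty in parallel, run DLS on just one or two, and include luciferase siRNA on every plate as the batch check.

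Also try freezing finished particles in 5 to 10% trehalose at −80 °C. If size and knockdown survive a thaw after one and four weeks, one prep could cover your replicates.

If the screen is only about target biology, use RNAiMAX and save the polyplexes for the hits, since 40 to 50% knockdown could miss real phenotypes.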